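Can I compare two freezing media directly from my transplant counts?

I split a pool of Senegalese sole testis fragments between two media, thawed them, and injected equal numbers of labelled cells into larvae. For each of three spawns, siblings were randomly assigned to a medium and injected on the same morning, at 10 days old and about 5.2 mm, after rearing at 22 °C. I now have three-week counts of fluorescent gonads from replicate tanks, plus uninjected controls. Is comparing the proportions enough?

A hasty answer would wrongly dismiss your comparison as confounded by larval development. That concern applies when one treatment goes into sole at the start of metamorphosis and another goes into much younger or older fish. Stage alone can then change incorporation twofold or more and make a good medium look poor. Your groups were randomised siblings of the same age and size, injected together, so stage does not favour either medium. You can compare the proportions as usual.

Use the uninjected fish to decide what counts as signal above autofluorescence. In each tank, divide the number with labelled cells in the gonadal region by the number examined. Compare the media within each spawn, then estimate the overall effect and its confidence interval with a binomial model that accounts for spawn and tank. Show the individual spawns too, since three will give only modest precision.

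Report survival separately, alongside that of the controls. Keep your conclusion to incorporation, because fluorescence at three weeks does not establish that the fish will produce donor gametes.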